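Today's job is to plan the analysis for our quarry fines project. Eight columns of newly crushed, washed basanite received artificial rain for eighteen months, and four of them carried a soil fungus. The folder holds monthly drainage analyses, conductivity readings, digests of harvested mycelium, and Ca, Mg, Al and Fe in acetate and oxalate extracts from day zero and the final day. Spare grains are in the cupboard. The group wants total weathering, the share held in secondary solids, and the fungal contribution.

My instinct is to take day zero off the final extracts and add the remainder to the drainage. But that assumes the rock's own contribution stays fixed. Newly broken grains probably have cracks and attached dust that dissolve easily in both reagents, washed or not, and eighteen months of rain would strip that reactivity. Day zero could well be the larger number. I would be measuring new products less vanished background, with no way to separate them. Raw final yields will not do either, since they include primary material.

First I will verify that both dates used one extraction protocol. Moles per column are extract molarity minus reagent blank molarity, times litres of extract, times column dry mass over subsample dry mass.

Next I will put the two dates next to each other, naming each pool by its reagent. The difference gets the heading "net change in extractability". A minus sign there will not mean that nothing formed.

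The central result will be the four fungal columns minus the four uninoculated ones, with a confidence interval. They share the same leaching history, so this is a fair relative effect.

For weathering, I can offer a minimum: summed drainage export, minus inputs, plus uptake into mycelium. I must keep the extraction difference separate, because a negative value would cancel dissolution that really happened.

Then I will look for an early conductivity pulse. It would fit the crushing explanation, which is only inferred and gives me no correction factor. Next time we could sample solids once the pulse ends, though that baseline is untested and would miss the earliest precipitates.

Finally, I will examine the spare grains for coatings and compare extract ratios with the primary minerals and glass. Saturation indices alone cannot settle it. If nothing convincing appears, the secondary share stays unresolved, and the final pools are upper limits on secondary material recoverable by these reagents.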